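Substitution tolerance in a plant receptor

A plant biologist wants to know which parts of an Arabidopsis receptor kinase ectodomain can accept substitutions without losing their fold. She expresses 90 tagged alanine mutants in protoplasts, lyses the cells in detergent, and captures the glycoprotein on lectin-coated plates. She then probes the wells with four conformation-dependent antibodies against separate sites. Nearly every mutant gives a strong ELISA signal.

These plates describe the receptor after extraction and capture. To establish tolerance, she must also examine it in membranes. In a sensitive region, staining cells can flag many times more mutants than a lysate ELISA does. Detergent may alter epitope exposure, lectin may select a subset of molecules, and excess reagent may conceal partial losses, although the cause is unproven.

1. Titrate lysate and antibodies against wild type into the linear range.
2. Stain fixed, permeabilized protoplasts with the same antibodies for flow cytometry, aiming for a wild-type signal above five times background. Include the mutants that passed the ELISA, since any missed defects lie among them. If sampling is necessary, cover conserved and buried positions.
3. For each assay, calculate percent binding as 100 × (mutant − mock)/(wild type − mock). Set aside mutants whose tag signal is below about 40% of wild type.
4. Flag possible global misfolding when all four antibodies fall below 50%, using this rule for both assays.
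5. Classify each mutant as retained in both, impaired in both, or format-dependent. Group the results by structural region, and use replicates to separate disagreement from scatter near the cutoff.
6. Test discordant mutants for surface delivery or ligand response. A lost response shows that the residue matters, but does not prove misfolding.
7. If epitopes are also wanted, look among unflagged mutants for binding below 25% with one antibody and above 75% with noncompeting controls. Check any structure for residues that merely support the site.

The evidence for large discrepancies is narrow, and the formats may agree across most of this receptor. Cytometry can also miss effects that ELISA detects. Until she has compared them, she should report that the mutants retained antibody binding after solubilization and lectin capture, and leave tolerance undecided.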